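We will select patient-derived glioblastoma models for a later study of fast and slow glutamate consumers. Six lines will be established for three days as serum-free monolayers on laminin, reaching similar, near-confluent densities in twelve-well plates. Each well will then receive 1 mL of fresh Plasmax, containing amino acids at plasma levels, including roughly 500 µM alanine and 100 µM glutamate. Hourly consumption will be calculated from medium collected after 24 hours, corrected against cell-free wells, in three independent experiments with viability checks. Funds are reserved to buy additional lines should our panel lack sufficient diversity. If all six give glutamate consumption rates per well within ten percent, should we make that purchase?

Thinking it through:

Six rates within ten percent would ordinarily suggest a uniform panel and justify buying more lines. Before accepting that, I want to see whether very different lines could return the same number. One millilitre at 100 µM contains only 100 nanomoles of glutamate, so the largest rate a 24 hour endpoint can report is about 4.2 nanomoles per well per hour.

Could the cells reach that limit? A near-confluent well of this size plausibly holds a few hundred thousand cells. At 400,000 cells, uptake of roughly 10 femtomoles per cell per hour would consume almost everything. That seems quite attainable for glial cells with high-affinity glutamate transporters, which serum-free glioblastoma cultures can retain, although reports of such rapid depletion are mixed across laboratories. A line that clears the well in five hours and one that takes twenty would then look identical.

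Glioma cells can also release glutamate in exchange for cystine, which might prevent exhaustion. However, the result in question is net consumption by all six, and such close agreement among independent patient lines is more easily explained by a shared supply limit than by matching biology. Similar densities make compensating cell numbers unlikely, viability checks address cell death, and cell-free wells correct for changes in the medium alone. None of those controls, nor repeating the experiment, removes the ceiling. The larger alanine pool does not raise it either.

I would not make the purchase on that result, because I think glutamate depletion is the likelier explanation. I would first look at the residual concentrations already measured, then repeat with early samples, at perhaps one, two, four and eight hours, calculating rates while most of the glutamate remains. The funds should be spent only if those initial rates also cluster tightly.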